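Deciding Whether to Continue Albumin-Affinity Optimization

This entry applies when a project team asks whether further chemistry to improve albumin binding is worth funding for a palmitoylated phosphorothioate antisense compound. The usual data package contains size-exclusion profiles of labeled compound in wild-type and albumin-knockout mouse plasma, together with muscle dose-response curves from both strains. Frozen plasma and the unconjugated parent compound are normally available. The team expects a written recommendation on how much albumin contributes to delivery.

A peak at 60–80 kDa can contain several different carriers, because the phosphorothioate backbone binds proteins of about albumin's size independently of the fatty acid. Establish who carries the compound in each strain before making a recommendation.

1. Measure Kd for the conjugate and its parent against albumin, histidine-rich glycoprotein (HRG), transferrin, HDL and LDL, using fluorescence polarization with 2 nM probe. The parent reveals backbone binding, which a panel of lipid carriers would miss.

2. Calculate w = C/Kd from each molar binding-site concentration, then estimate each share as w/(1 + Σw). This is the decisive step, because neither abundance nor affinity alone ranks carriers. For illustration, 1 µM HRG with a Kd of 5 nM gives 200, whereas 10 µM HDL at 320 nM gives about 30.

3. Recalculate without albumin, using measured knockout concentrations, because most remaining proteins roughly double. Add up the shares by elution window. Expect the main peak to stay in place, with little on lipoproteins, even though its carrier has changed.

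4. Compare this with whole-plasma profiles, including free probe and parent controls, and titrate both plasmas for overall affinity. Binding to isolated lipoproteins can exaggerate their importance, and columns can lose short-lived complexes.

5. Deplete the leading candidate and add it back, because size cannot identify it. HRG is plausible but unconfirmed, and the evidence for this pattern is limited.

6. Repeat at concentrations reached after dosing, because a scarce carrier may fill up.

7. Read the potency data last. Equal potency in the two strains does not show that albumin is normally irrelevant, since a substitute may take over. Test transport through caveolin-1 and FcRn as well, bearing in mind that a role for FcRn is less certain.

Do not recommend ending the program solely because the knockout's peak and potency are unchanged.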